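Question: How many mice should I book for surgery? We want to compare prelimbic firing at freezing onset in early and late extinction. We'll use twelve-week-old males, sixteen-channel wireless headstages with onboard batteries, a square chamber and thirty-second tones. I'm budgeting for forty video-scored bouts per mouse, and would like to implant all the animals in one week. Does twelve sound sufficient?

Best answer: Your calculation assumes that the events remain recognisable once the recorder is attached. If measuring equipment makes two states look the same, adding subjects only adds more observations that nobody can classify.

Your two states are freezing and rest. Even adult males can settle with a wireless headstage against the floor or wall, head tilted or nose down, probably because it is heavy. Accept those bouts and your freezing onsets will include the starts of rests. Reject them and you lose true onsets. Reviewing posture by hand won't sort them, so forty bouts could become no usable score. The evidence is only qualitative, and no safe weight is established.

Book a small pilot before choosing the number. Weigh everything, including battery, connector and cement. Film habituated, unconditioned mice from above and from the side, device on and off, for a whole session, comparing locomotion, immobility and propping. If the device causes propping or extra stillness, try lighter hardware or, since you need onsets, a counterbalanced tether with a commutator, and film again. Should that fail, budget for a separate, unequipped behavioural cohort, and align firing to tones instead of bouts.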